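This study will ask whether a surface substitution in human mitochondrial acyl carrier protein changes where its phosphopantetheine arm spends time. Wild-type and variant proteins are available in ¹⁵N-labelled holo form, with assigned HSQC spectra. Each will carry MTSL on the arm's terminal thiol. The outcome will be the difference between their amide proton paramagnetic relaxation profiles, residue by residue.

**Reference.** Each MTSL sample will serve as its own control after reduction. ATSL can hold a mobile arm in two long-lived conformations, splitting the most responsive resonances despite a single mass. If that affected the two proteins differently, it could masquerade as an effect of the substitution. Because the evidence is limited to one carrier protein, both references will be validated directly.

**Acquisition.** Paramagnetic R₂ measurements will come first, with initial delays of 0, 8, 16 and 24 ms. Each tube will then receive a fivefold excess of ascorbic acid and stand for two hours at 25 °C. Measurements will be repeated once the pH is verified and recovered signals have plateaued. Buffers will exclude DTT and TCEP, which release the label.

**Acceptance.** Each reference will be compared with its holo spectrum by peak count and by Δδ = √(0.5ΔδH² + 0.1ΔδN²). Any showing doubled peaks will be rejected.

**Interpretation.** We will compare Γ₂ = R₂(paramagnetic) − R₂(reduced) between proteins. Bleached residues will indicate only transient approach within roughly 10 Å. Broadening within about 12 Å of the attachment serine will not by itself count as docking.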